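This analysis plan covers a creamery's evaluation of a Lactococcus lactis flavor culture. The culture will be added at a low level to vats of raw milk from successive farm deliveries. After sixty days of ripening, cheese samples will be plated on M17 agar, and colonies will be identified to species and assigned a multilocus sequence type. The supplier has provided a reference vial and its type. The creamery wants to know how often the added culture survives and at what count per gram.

The milk is raw, so it may already contain L. lactis sharing the culture's sequence type. If those residents outcompete the addition, every cheese could pass while containing none of it. Purchased mice can likewise yield only their own ST8 Staphylococcus aureus after receiving another ST8 strain. That evidence comes from one facility and gives no rate for milk, so we will check directly.

1. We will plate every delivery before addition, store isolates, and make a control cheese without the flavor culture. Deliveries containing residents will be analyzed separately.

2. Survival will require a whole-genome match to the reference vial that distinguishes it from milk isolates. Control cheeses should yield no such match.

3. We will sequence 14 random L. lactis colonies per cheese. The probability of missing a strain at frequency f is (1 − f)^14, or roughly 5% at a one-fifth share.

4. We will report the proportion of vats with confirmed survival and multiply total L. lactis counts by the matching fraction. Sequence type matches alone will remain unattributed.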